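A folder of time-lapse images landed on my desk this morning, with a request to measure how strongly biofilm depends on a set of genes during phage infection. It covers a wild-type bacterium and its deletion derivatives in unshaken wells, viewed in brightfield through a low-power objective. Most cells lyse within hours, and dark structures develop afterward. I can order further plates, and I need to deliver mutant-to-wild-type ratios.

Darkness in brightfield shows where cells are packed, but says nothing about whether matrix binds them. After lysis, even bacteria incapable of making matrix can pack into broad masses, possibly driven by spilled polymers. Since wild type may have none, the error falls on my numerator and does not cancel. A ratio that should be small could approach or exceed one.

I therefore need to see what zero biofilm looks like under infection. I will order a full-length repeat that includes a mutant missing essential matrix biosynthesis genes, both with phage and without. Any backup matrix has to go too. Regulatory deletions, debris and empty medium cannot provide that reference.

Every image gets the same treatment: inversion, local contrast normalization, Gaussian blur, a fixed threshold and a median filter on the mask. Across the time course, I will set the infected null's connected components beside wild-type biofilms and find a largest permitted area that drops the former and spares the latter at maturity. That value applies everywhere. Each ratio becomes the mutant's summed inverted intensity in retained objects divided by the same sum for wild type. I will describe the discarded masses separately, because they are real biology.

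Untouched wells provide the test before I commit. The null with phage should be close to zero, and neither coalesced wild-type colonies nor little mutant colonies should vanish. My conclusions must survive slightly different cutoffs and agree with a matrix gene reporter, or I may simply have tuned in the defect.

Size only works for separate colonies smaller than the masses, so for sheets or overlapping sizes I will label matrix. Should real communities be huge, local normalization would suppress them, and I would instead subtract the lowest component mean of a Gaussian mixture fitted to the intensities, then apply a fixed threshold. How widely these masses occur is uncertain, and my control will settle it for this organism.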